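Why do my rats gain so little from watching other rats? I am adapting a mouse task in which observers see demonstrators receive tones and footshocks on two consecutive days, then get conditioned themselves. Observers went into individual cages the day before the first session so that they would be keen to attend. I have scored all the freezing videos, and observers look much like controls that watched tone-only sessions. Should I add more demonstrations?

**Best answer:** Freezing scores like yours arise from what an animal saw, the shocks it received, and the conditions it lived in meanwhile. Your observers spent both nights alone. In C57BL/6J mice, that schedule reduces later freezing, especially during the observers' own conditioning. Eagerness for company therefore does not guarantee better learning.

Check housing before adding demonstrations. Keep a new cohort in stable, compatible groups for two to four weeks, apart from demonstrators. Send observers back to those companions between sessions, and allow only about 15 minutes of solitary holding before conditioning.

Treat this as a candidate explanation. Support is slim even in mice, and it does not extend to BALB/cJ, so rats may differ too. You can find out by running grouped and isolated rats, each with paired or tone-only demonstrations. Using percent freezing during direct acquisition, calculate:

Cost of isolation = (grouped paired − grouped tone-only) − (isolated paired − isolated tone-only).

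Test this as the housing-by-observation interaction. If isolation lowers both demonstration conditions equally, that points to a general effect on conditioning.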